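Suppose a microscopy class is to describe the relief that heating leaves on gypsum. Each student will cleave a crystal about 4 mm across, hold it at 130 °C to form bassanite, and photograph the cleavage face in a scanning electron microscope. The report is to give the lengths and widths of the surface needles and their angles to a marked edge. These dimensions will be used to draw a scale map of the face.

Needles on heated gypsum can mislead when they are taken as evidence about the lattice beneath them. A millimetre crystal can carry well-aligned needles while its bassanite is unoriented in bulk X-ray diffraction. An inquiry into whether lattice orientation can survive therefore calls for grinding before heating, followed by low-dose electron diffraction, and its answer holds only for small grains.

This exercise asks for a map of a surface. The scanning microscope records that directly, and a large cleaved crystal is the right specimen. Grinding would destroy the face to be mapped.

Keep the heated crystal dry and mount it with the cleavage face perpendicular to the beam, so that lengths in that plane are not foreshortened. Control charging with a low voltage or a thin conductive coat. Photograph the marked edge, then fields spread across the face, without changing the image rotation. Measure the needles against a calibrated scale, and report their lengths, widths and angles as surface geometry. Draw the map from those measurements.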